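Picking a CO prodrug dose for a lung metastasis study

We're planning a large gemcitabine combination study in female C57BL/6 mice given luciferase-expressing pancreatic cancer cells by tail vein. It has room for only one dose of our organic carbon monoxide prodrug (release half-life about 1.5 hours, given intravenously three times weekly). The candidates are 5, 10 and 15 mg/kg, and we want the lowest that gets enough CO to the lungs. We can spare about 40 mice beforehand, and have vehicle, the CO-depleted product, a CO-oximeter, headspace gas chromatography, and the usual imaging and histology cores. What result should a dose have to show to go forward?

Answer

The tempting cutoff is a carboxyhemoglobin value, since the oximeter makes it easy. But that measures CO captured by blood. An organic prodrug with a 1.5 hour half-life has time to enter cells before releasing much of its load, so a useful dose might barely move the reading. A large rise, equally, would say little about what the tumor cells received.

Headspace chromatography on lung sounds closer to your question. Residual blood could dominate the signal, though, and intact prodrug could keep releasing CO in the vial. Even if you solved both problems, nothing you describe establishes what lung concentration suppresses these metastases. You would probably get three ascending numbers and no basis for calling any of them enough. That is what decides it for me: sufficiency has to be defined by the effect on tumors.

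Can 40 mice show that? Tail vein models are noisy, and with a coefficient of variation around 40%, eight per group can detect roughly a halving of burden, with little hope of separating neighboring doses. That is adequate for screening a large effect. Adding gemcitabine arms would spread the animals too thinly, so I would accept that this pilot cannot reveal a benefit that appears only in combination.

Randomize eight mice each to vehicle, 5, 10 and 15 mg/kg, and depleted product equimolar to the top dose, using the main study's start day and schedule. Follow them by imaging, but decide on blinded histological tumor area, because luciferase needs ATP and oxygen, and CO could alter light output without changing cell number.

Advance the lowest well-tolerated dose that cuts lung tumor burden by about half against both controls, with any higher doses showing a similar or greater effect. If none does, no dose has qualified, whatever the gas measurements say. I am confident in that criterion, though only moderately sure a pilot this size will find the true minimum.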